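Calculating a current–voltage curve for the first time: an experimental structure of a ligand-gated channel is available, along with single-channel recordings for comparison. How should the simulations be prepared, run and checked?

Use all-atom MD with a constant applied field, after checking with HOLE or CHAP that the structure is plausibly open, since many agonist-bound structures are desensitized.

- Build the membrane system in CHARMM-GUI with CHARMM36m, retaining the agonist and matching the recorded construct, salt and temperature. Check the protonation of pore residues.
- Equilibrate for 50 to 100 ns at constant pressure, keeping backbone restraints near 1 kcal/mol/Å² to prevent collapse.
- In pentameric channels, tight extracellular entrances can cause false rectification, so relax replicas for about 1 µs without backbone restraints or voltage. Restrain two late, still-open snapshots to their own backbone coordinates at 5 kcal/mol/Å². The benefit may vary, so keep the deposited structure as a control. If the pore collapses, try relaxing with only the pore restrained.
- Run at constant volume at ±100, ±200 and ±300 mV, with at least three replicas each. The field is the voltage divided by the whole box height.
- Budget from the recordings: 50 pS at 200 mV gives about 60 crossings per microsecond, and 100 crossings gives 10% counting error.
- Calculate current from cumulative charge displacement, cross-check by counting crossings, and take error bars from the replicas.

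Pilot one high voltage first to check that the pore stays wet, the bilayer stays intact and your sign convention matches the recordings. Then compare inward and outward slope conductances, selectivity and rectification, repeating one point with weaker restraints. Conductance within two- to threefold is reasonable agreement.

If crossings are too rare, raise the salt to 0.5 M, allowing for saturation, or estimate conductance from umbrella sampling and diffusion profiles. For reversal potentials under ion gradients, double-bilayer computational electrophysiology in GROMACS is more convenient.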